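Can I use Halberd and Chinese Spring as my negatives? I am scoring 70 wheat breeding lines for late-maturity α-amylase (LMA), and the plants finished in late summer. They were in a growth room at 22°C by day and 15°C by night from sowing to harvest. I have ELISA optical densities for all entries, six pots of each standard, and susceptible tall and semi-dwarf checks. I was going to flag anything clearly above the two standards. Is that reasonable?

Yes, those two are suitable negatives for your experiment.

They become doubtful when plants grow warm and then receive a cool shock during grain filling. That sequence can bring out LMA even in tall wheats with resistant LMA-1 alleles on 7B, which lifts the threshold and hides susceptible entries. In that kind of screen, you would use cultivars that normally stay low after shock, such as Hartog and Janz, and verify them each time.

Your plants had the same mild regime throughout. They received no shock, and the season outside the growth room makes no difference.

Take logs of the optical densities, calculate the mean and standard deviation across the Halberd and Chinese Spring pots, and flag entries above the mean plus three standard deviations. Treat that as a working rule until you have validated it on your own material. Experience with these standards varies between labs, so look at your plates first. Both should sit near the assay baseline, with the susceptible checks well above them.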